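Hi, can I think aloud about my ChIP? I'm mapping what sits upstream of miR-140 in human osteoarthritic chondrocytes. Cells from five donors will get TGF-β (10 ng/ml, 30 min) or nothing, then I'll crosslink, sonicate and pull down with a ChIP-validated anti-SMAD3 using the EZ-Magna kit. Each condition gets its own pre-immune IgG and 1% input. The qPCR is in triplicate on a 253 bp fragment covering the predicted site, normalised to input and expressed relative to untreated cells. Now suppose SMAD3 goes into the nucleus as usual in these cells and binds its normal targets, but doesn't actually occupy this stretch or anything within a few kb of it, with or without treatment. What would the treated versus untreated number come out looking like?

Let's follow a SMAD3 molecule. Before treatment, it shuttles between cytoplasm and nucleus. Within minutes of TGF-β arriving, it is phosphorylated, joins SMAD4 and starts accumulating in the nucleus. At 30 minutes it is dwelling at its real targets and only brushing past our miR-140 fragment. Provided we fix promptly, that is the state we capture, since losing the signal takes much longer than a quick rinse.

Could those brief visits mimic binding? There is now more nuclear SMAD3 to crosslink by chance, and IgG cannot report that component. However, formaldehyde captures fleeting contacts poorly, and they are spread over the whole genome. At an unoccupied site, most recovered DNA usually comes from chromatin sticking to beads and antibody, which treatment barely changes. If chance SMAD3 contacts supplied roughly a tenth of the background and tripled, we would get 1.2-fold. To reach threefold, they would have to supply essentially all of it.

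Could our molecule, bound at a genuine target, drag this stretch along? With nothing occupied within a few kilobases and chromatin sheared to several hundred bases, very few fragments would carry both.

So we should expect a treated-to-untreated ratio near 1, perhaps slightly above, with both SMAD3 pull-downs close to their IgG levels as a percentage of input. Because we are dividing two small numbers, individual donors could scatter from roughly 0.5 to 2, but a consistent severalfold rise is unlikely. Running SERPINE1 and an unbound region on the same DNA would show that the pull-down worked and where its background sits.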